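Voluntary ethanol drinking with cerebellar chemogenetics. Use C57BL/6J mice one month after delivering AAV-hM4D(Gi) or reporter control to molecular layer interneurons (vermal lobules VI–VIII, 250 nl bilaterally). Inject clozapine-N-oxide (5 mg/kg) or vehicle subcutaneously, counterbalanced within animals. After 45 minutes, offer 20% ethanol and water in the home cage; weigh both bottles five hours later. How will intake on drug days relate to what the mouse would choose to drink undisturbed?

Inhibiting molecular layer interneurons releases Purkinje cells from inhibition, so I would first ask whether the mice could drink less because they move badly. Reaching a home-cage spout is easy, however, and five hours is generous, so the deficit would have to be substantial. Your small injections target lobules VI–VIII, whereas gait and posture depend more on the anterior vermis. Disabling ataxia is unlikely unless expression spreads. Water intake offers a check, although it can be low in these sessions, so a matched sucrose session would test the ability to drink more convincingly.

The drug also has actions of its own. Some clozapine-N-oxide converts to clozapine, which can sedate mice or alter drinking within your window. At 5 mg/kg, I would expect this to be modest, and the reporter mice receiving the same dose will reveal it. Any DMSO used to dissolve it should be dilute and matched in the vehicle.

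Finally, scruffing and injecting can briefly suppress drinking, while moving bottles causes drips. The 45-minute delay and long session should limit the handling effect, which is shared by drug and vehicle days. Drips can matter when a mouse drinks only roughly half a millilitre to a millilitre, so subtract losses from bottles on an empty cage. Neither should create a difference specific to hM4D(Gi).

I would expect vehicle days, and drug days in reporter mice, to sit near undisturbed intake over the same hours, perhaps slightly below it. Drug-day intake in hM4D(Gi) mice should still reflect voluntary choice, but under altered cerebellar output, and my best guess is that it will be lower. Read the drug-minus-vehicle difference against that in reporter mice. A selective fall in ethanol, with other drinking preserved, is reasonably interpreted as less inclination to drink alcohol rather than physical difficulty.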